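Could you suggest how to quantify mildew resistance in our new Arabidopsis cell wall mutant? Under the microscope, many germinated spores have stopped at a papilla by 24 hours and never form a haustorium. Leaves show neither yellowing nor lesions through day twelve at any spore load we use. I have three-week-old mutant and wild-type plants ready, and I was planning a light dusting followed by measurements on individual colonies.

Go ahead with the light dusting. I would add a dense inoculation, scored per mm² at seven days, if infection brought on delayed tissue death, since sparse colonies can be counted before that response begins. Your line blocks entry and never develops lesions, so that concern does not apply. Inoculate both genotypes together at about 1 conidium/mm². Record the fraction of germinated spores that form haustoria, follow hyphal length through day four, and count conidiophores per colony on day five. Use plants as replicates and repeat on a fresh batch.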